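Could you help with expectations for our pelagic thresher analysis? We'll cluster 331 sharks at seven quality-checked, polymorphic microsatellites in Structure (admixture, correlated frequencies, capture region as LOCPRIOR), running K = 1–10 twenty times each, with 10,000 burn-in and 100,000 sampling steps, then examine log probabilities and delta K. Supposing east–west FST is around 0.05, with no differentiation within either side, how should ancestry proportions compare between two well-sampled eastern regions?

Structure was built for diploid, sexually reproducing organisms typed at roughly independent loci, with each cluster near Hardy–Weinberg and linkage equilibrium. Pelagic threshers typed at quality-checked microsatellites fit that description reasonably well. The correlated frequencies model suits modest divergence, and LOCPRIOR was designed for data with few markers or weak differentiation.

One concern is that capture labels could impose structure. However, the model estimates from the genotypes how informative the locations are, and it lets regional ancestry distributions converge when the labels explain nothing. To separate two eastern regions, their chance allele frequency differences would have to resemble a real ancestry difference. With both regions well sampled from one gene pool, these differences should be small beside an east–west FST of 0.05. The prior should therefore sharpen the true division without creating a substantial eastern one.

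A second concern is that seven loci carry limited information about each individual. Some sharks will appear partly western through uncertainty alone, and the prior will pull individuals towards their regional average. This limits claims about migrants or hybrids, but it acts similarly in both eastern regions, and 331 sharks should be enough to recover the main division.

The two eastern regions should thus show very similar ancestry proportions. At K = 2, the likeliest choice by delta K, both should be dominated by the same cluster, with similar small contributions from the cluster that dominates the west. Their means might differ by a few percentage points, as a rough estimate. At higher K, the extra clusters should mostly be spread similarly across both regions or remain nearly empty, with log probabilities levelling off or declining. Because delta K cannot evaluate K = 1, the log probabilities provide the check that two clusters improve on one.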